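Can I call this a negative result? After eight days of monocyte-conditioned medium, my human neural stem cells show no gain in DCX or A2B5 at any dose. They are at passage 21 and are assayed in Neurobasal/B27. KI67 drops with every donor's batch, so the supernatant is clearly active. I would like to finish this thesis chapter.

Falling KI67 with flat lineage markers can come from the assay conditions themselves. Neurobasal/B27 may permit the growth response while hiding differentiation, and later passages can lose the A2B5 rise. Repeat below passage 10, comparing KnockOut DMEM/F-12 containing 2% B27 against your current base with the same supernatant. Include cell-free medium controls and a positive control for differentiation. Evidence beyond one line is lacking, so let that comparison decide. Call it negative if the markers stay flat in both media and the positive control succeeds in each.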